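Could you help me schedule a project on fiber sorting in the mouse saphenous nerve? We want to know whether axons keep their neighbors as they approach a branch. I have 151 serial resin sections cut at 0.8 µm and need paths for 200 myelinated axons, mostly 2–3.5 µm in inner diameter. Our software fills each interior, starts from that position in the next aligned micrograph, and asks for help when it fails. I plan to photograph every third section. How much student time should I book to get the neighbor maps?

Base the schedule on photographing and tracing all 151 sections. Your axons span few pixels, so slight wandering, shape change or misalignment can put the transferred starting point, or seed, outside the interior. With wider gaps, failures per step rise faster than the number of steps falls. Using every third section could give your student nearly half again as many corrections. Comparing the drift from an assumed tilt with the axon radius will not reveal this, because it treats axons as straight, regular tubes.

1. Confirm the sizes on one section using d = 2√(area/π). If many inner diameters are below 4 µm, keep the 0.8 µm spacing.
2. Photograph with roughly ten pixels across an axon, and align the images. Keep them in grayscale, since binarizing can open leaks in the myelin.
3. Trace a short stretch using every section, every second and every third. Use the same axons throughout, including the smallest in their true proportion. Compare total stops over the same length. The size of the penalty rests on limited evidence, so this checks it for your software.
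4. Budget corrections as axons × images × the stop rate at that spacing. For the full series, that is 200 × 151 × your measured stops per axon per image. Time some corrections to convert this to hours, then add imaging and alignment time.
5. Propagate all the axons, drawing circles by hand where interiors are too small to fill.
6. Inspect paths for jumps and areas for abrupt changes, expressed as percentages of each axon's mean. Small axons will fluctuate more. Make sure no trace follows a pale gap between sheaths.

Build the neighbor maps only after that inspection, because a trace that silently switches axons can look just like a fiber changing neighbors.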